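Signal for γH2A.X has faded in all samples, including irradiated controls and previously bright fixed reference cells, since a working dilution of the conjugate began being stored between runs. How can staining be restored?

Discard the stored dilution and make a fresh one from the stock on the day of staining. Dilute antibody adsorbs to plastic and loses its protective stabilisers, while the fluorophore can deteriorate with light or freezing. Fading in the fixed reference cells points to staining or detection, and the timing makes the dilution the obvious suspect.

To confirm, split one irradiated sample and stain it with the old and fresh dilutions side by side. Include untreated and unstained cells, and keep the cell number, volume and instrument settings identical. If the fresh dilution restores the signal, you have your answer.

If both are dim, check these in order:

1. The stock may also have deteriorated. Check its expiry and storage history, and compare it with a new or borrowed vial. Capture beads that bind the antibody's species offer a quick test of fluorescence, although they do not test antigen binding.
2. Detection may have changed. Run calibration beads or a reference slide, and compare laser power, filters and gain with an earlier good run.
3. A shared buffer may be at fault. Replace the fixative and permeabilisation reagents, then stain cells fixed 30 to 60 minutes after 4 to 10 Gy. Use freshly prepared cells, because stored references can fade too.

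From now on, keep the stock undiluted and dark at 2 to 8 °C, unless the datasheet says otherwise, and never freeze PE, APC or tandem conjugates. Dilute only what the run needs in buffer containing about 1% BSA. If the dilution was being kept to avoid pipetting tiny volumes, make one master mix for all of that day's samples or a same-day intermediate dilution.

Leftover fixed cells from the affected runs can usually be restained. Do not rescale the faded measurements or pool them with good runs, since weak responses may have disappeared into background.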